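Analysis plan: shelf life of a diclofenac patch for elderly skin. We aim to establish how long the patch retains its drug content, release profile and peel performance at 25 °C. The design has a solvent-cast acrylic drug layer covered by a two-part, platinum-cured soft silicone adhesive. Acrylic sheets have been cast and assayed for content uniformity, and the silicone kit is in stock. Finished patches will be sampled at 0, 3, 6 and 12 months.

Only patches with silicone cured directly on the matrix will enter storage. Separately cured, laminated silicone can detach on removal, which would confound aging with an assembly defect. We will dry the acrylic to under 1% residual solvent, spread freshly mixed silicone at 15–20 mg/cm², and heat at 80 °C for 20 minutes. Leftover solvent and thin coats risk incomplete cure, so 10 mg/cm² will be treated as borderline. Baseline samples must retain their drug content and peel cleanly. Any smearing or transfer will prompt a review of drying, thickness and cure before storage begins.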